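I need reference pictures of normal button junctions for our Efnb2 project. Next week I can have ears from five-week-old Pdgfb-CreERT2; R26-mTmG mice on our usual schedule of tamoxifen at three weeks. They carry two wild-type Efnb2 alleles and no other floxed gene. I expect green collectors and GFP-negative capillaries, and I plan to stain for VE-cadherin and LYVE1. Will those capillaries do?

I would hesitate if this driver were deleting Efnb2. In those juvenile ears, even the spared capillaries develop disorganized buttons, probably as a result of damaged collectors, and they make a poor reference.

But these animals have wild-type Efnb2. Cre will switch on the reporter without removing the gene from collectors, blood vessels or capillaries. They are just the kind of induced, Cre-positive control I would want anyway. I'll stain as usual, find the LYVE1-positive blind ends and photograph their buttons for the reference set.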